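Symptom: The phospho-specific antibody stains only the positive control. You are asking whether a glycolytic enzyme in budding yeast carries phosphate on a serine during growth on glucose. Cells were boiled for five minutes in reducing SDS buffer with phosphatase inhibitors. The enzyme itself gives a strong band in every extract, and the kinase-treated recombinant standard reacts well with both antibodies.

Possible cause: Boiling cells in SDS can eliminate a phospho signal and leave total protein visible, inhibitors notwithstanding. Your standard skipped extraction, so it cannot expose this loss, and enriching from the boiled extract may repeat it.

Action: Compare extractions first.

1. Divide one culture, pellet at 4°C, and freeze in liquid nitrogen.
2. Boil one pellet as before. Break the other with glass beads in cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF and protease inhibitors.
3. Add SDS loading buffer to the bead lysate. Heat only half, at 95°C for five minutes.
4. Run 50 µg of each preparation together and compare phospho-to-total ratios.

Interpretation: A band confined to bead lysate means the negative depended on preparation. If heating removes it, stop heating. Verify it with phosphatase treatment and a viable site mutant.

Limits: Evidence for this loss is narrow, and most phosphoserines survive brief boiling. Keep hot SDS if it does at least as well.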